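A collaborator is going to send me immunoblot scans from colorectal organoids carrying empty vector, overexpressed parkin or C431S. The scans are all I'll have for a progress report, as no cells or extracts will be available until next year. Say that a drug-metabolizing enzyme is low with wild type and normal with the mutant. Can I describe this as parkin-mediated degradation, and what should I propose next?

Leave the mechanism unassigned, because you have no way to measure mRNA. Parkin can lower a protein by repressing its gene, and in some cultured tumor cells C431S weakens that repression. Your scans would look the same whether the mutant restored production or prevented destruction.

For next year, propose paired transcript and protein measurements in all three organoid lines. The mutant stays useful if wild type has no effect on the transcript or both versions suppress it equally.

Budget for a fallback in case the mutant suppresses it less. Start with stably expressed parkin that retains cysteine 431 and carries an N-terminal nuclear export signal, checking its distribution by imaging and fractionation. Include a wild-type titration so that you compare equal amounts, as the fusion may be much less plentiful. Loss of both decreases with the fusion would direct you to promoter studies, while a protein decrease without an mRNA decrease would call for ubiquitination and half-life work.

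For this report, write: "Parkin overexpression lowers the enzyme's abundance, and the decrease requires cysteine 431."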